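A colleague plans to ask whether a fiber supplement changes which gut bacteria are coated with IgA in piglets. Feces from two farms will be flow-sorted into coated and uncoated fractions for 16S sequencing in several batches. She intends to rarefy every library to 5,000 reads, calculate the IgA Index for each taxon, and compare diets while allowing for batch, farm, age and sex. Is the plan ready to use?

She should add one column before rarefying, containing log2(IgA+ reads / IgA− reads) for each piglet. In young children's flow-sorted stool, sequenced for V4 on a MiSeq and denoised with DADA2, the overall index profile varies with this ratio even once depths are equalized. Depth is not necessarily the cause, and piglets may behave differently, but she should look before relying on rarefaction alone.

She can plot the ratio by diet and batch, then test ratio and batch by PERMANOVA on Euclidean distances between index profiles. Diets with almost no overlap in the ratio would make the comparison confounded.

She should then fit her planned per-taxon model twice, once with the ratio added, controlling false discoveries each time. The added term is a practical precaution that has not been shown to give more accurate answers, and it could take away part of a real supplement effect. Hits should hold up under bootstrapping and agree in direction between batches.

I would approve the plan once it includes this check and commits to reporting both fits.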